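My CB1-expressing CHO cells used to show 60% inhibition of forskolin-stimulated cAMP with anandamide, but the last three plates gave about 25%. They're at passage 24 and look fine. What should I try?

Try fresh anandamide first, since it oxidizes and sticks to plastic. On one plate, run old and new stocks alongside a CP55,940 curve (0.1 nM to 1 µM).

- If only the old stock fails, replace it. Store single-use ethanol aliquots at −80 °C and dilute just before use with 0.1% fatty acid-free BSA.
- If CP55,940 is weak too, suspect falling CB1 expression, which healthy-looking cells can hide. Thaw an early passage, maintain selection and test for mycoplasma.
- If forskolin-only cAMP has shifted, retitrate forskolin (usually 1 to 10 µM) and cell number to stay within the standard curve.
- If only CP55,940 works, CB1 may still be falling, since partial agonists like anandamide need more receptors and tend to fade first. This varies between systems, so check both drugs against early-passage cells. For hydrolysis, go serum-free with 100 nM URB597.

Thaw that early vial today so it's ready if you need it.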